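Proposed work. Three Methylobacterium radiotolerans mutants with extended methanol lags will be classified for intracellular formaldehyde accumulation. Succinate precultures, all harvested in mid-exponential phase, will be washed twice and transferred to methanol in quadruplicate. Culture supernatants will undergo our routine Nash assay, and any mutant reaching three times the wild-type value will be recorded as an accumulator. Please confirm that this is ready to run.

Reviewer's response. Preculture age is the usual objection to lag comparisons, and harvesting at a common growth phase answers it.

I am less comfortable with naming an intracellular phenotype from an extracellular sample. Cells enrich their environment in a compound when they have a surplus, and equally when they cannot keep a normal supply. Your threshold would count both kinds as accumulators, inflating that class, and four replicates would only reproduce the error.

In the related M. extorquens, a lagging mutant can clear such a threshold comfortably while its internal formaldehyde and viability remain normal. I don't know that your species does this, but please check before classifying anything.

Start the cultures near OD600 0.2, with enough volume to withdraw over 5 mL every two to three hours. Keep the Nash assay, add colony counts, and bead-beat each drained pellet for a Purpald assay, converting the result to concentration per cell volume. Estimate carryover as residual medium volume times external concentration, so that a heavy releaser doesn't contaminate its own pellet reading unnoticed. Reserve "accumulator" for mutants whose internal level exceeds that of your own wild type, and report whether their viability falls with it.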